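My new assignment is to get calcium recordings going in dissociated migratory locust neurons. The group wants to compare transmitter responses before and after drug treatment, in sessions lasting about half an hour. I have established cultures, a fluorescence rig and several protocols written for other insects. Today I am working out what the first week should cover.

Most people would pick the nearest insect protocol and correct any drift afterward. I doubt that is safe, because these neurons rapidly pack several common AM dyes into compartments and export them. My "after" response could shrink with no drug effect at all, and flattening the baseline wouldn't bring it back.

So the first week goes to the indicator. I'll begin with Cal-520 AM at 8 µM, for 90 minutes at 30 °C, in L15 plus 10 mM HEPES at pH 7.3, following a 10-minute wash in that medium. Then I'll follow it for the whole half hour. Bright dots would suggest sequestration, while fading in fields kept dark would suggest export.

My deciding test is 5 µM calcimycin, an ionophore that raises calcium regardless of receptors. Some dishes get it early and others late. If the late signal is smaller, I'll revise the loading or cut the session. The dye advice rests on one lab's observations, so I need to see it hold here. Injection is my fallback.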